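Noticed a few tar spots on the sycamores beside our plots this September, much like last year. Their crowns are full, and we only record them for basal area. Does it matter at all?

No, it doesn't matter for your work. Tar spot is a common, largely cosmetic leaf fungus that returns each year from fallen leaves. A few spots on trees with full crowns won't measurably affect basal area, so carry on recording them as usual.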